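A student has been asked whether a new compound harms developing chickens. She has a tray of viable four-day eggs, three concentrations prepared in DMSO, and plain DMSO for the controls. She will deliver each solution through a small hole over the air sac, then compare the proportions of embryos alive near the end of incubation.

**What is the usual approach, and its flaw?** People inject the entire tray before sealing. Eggs therefore wait upright, which reportedly raises mortality within minutes of waiting, probably by holding embryos beneath concentrated solvent.

**What should she do instead?** She should inject one egg, seal it and turn it onto its side within seconds, before handling the next. Incubation then continues horizontally.

**How can she check her technique?** Since controlled evidence is lacking, she should first compare DMSO-only with uninjected eggs. Excess deaths should prompt a look at standing time and membrane damage.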